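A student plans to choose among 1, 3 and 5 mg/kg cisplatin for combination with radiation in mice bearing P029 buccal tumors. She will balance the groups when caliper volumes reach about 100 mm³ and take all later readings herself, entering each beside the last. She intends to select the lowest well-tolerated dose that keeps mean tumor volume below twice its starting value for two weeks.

**1. How could taking these ratios at face value lead to the wrong dose?**

A dose could pass even though its tumors had far more than doubled. For irradiated P029 cheek tumors read by one person who sees prior entries, about 100 mm³ on calipers is often next to no tumor on CT. Calipers almost always exceed CT under roughly 200 mm³ and fall short above that, so only some 60% of a CT change shows up. An inflated denominator and a reduced increase both make growth look smaller.

**2. How can she tell whether her entry reading is usable?**

The pattern has not been confirmed across laboratories, so she should test her own model. She shuffles mice injected with vehicle among mice at the planned entry stage. A helper who is told neither which were implanted nor what they measured before reads every cheek, recording zero if no tumor can be felt. She reshuffles the mice, the helper repeats the round, and she compares the two groups. If they separate both times, blinded calipers may do for enrollment. Blinding is not known to remove the offset, however, so the ratios still require baselines verified by imaging.

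**3. What should she do if the groups overlap?**

Her first choice is to try imaged baselines for allocation and fold-change, although it has yet to be shown that this sharpens treatment comparisons. Cone-beam CT with automated left-right comparison of the head gives repeatable volumes, provided the mice are anesthetized, the tumors are one-sided and failed segmentations are caught. Without a scanner, she can try randomizing on a set day after implantation and comparing later absolute volumes or time to a large size. That design's advantage is unproven, large tumors will still read low, and altered shape could pass for altered volume. She should keep her doubling criterion only if she can support it with imaging.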